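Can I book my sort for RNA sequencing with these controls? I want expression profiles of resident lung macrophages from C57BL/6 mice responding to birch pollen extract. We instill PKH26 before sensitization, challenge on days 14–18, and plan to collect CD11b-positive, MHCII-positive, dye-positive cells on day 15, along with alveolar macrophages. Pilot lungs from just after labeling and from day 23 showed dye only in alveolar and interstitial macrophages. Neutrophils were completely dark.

Run a pilot during the pollen challenges first. Dendritic cells can become PKH26-positive for a short period in allergic lungs, perhaps by eating labeled cells. Many express CD11b and MHCII, so they would land in your tube and their transcripts would resemble a macrophage response. Your pilot dates fall on either side of that period. Dark neutrophils offer no protection, since granulocytes and monocytes can remain unstained throughout.

1. Collect lungs on day 15 and, if you can, day 18 or 19. Each time, use three or four dyed mice given pollen and as many given saline. Include a pollen-treated mouse without dye to define positivity.
2. Apply one panel at all harvests, covering dendritic cells, monocytes, eosinophils, neutrophils and both macrophage types. With the dye channel hidden, use CD64 and MerTK to distinguish macrophages from dendritic cells. These surface markers also suit live sorting.
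3. Tabulate the number of stained cells in each population, and that number divided by the population total. Dendritic cell numbers may drop as challenges start, making percentages misleading alone.
4. Establish early labeling efficiency for each macrophage type. Your interstitial signal is plausible after nasal delivery, although Siglec-F is worth adding to exclude alveolar cells. Expect some residents to be unstained.
5. Read later samples against those values. More cells with the same stained share suggest local division, which you can support with Ki67 in a separate aliquot. A shrinking share could mean newcomers or diluted dye.

Go ahead if the non-macrophage populations resemble controls on both days. If dendritic cells light up, exclude them more stringently, confirm that your macrophage findings hold, and avoid calling the sorted cells resident on fluorescence alone.

Support for this comes from limited work with dust mite in BALB/c mice. My dates aim at likely macrophage turnover, so a lone negative harvest would be inconclusive.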